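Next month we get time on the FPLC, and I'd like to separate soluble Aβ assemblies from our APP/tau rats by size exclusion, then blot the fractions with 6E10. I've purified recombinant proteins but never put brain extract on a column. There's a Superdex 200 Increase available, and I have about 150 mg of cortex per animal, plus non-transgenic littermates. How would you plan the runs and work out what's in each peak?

I'd run detergent-free extracts from individual animals, starting with one transgenic and one littermate as a pilot. Assuming a 10/300 column:

1. Homogenize 150 mg in about 750 µL of cold TBS with protease inhibitors. Spin at 100,000 × g for an hour at 4 °C and keep some supernatant as input. Run it fresh, since freezing and concentrating can change assemblies.

2. Equilibrate in TBS or PBS and run globular standards. The void is around 8 mL and the total volume about 24 mL.

3. Inject 500 µL at about 0.5 mL/min, cold if possible, within the column's pressure limit. Collect 0.5 mL fractions from 6 to 24 mL in low-binding tubes. The UV trace will show bulk protein, not Aβ.

4. Locate Aβ by ELISA or dot blot, then concentrate fractions by immunoprecipitation or TCA precipitation, since dilution is your likeliest problem. Compare the total with the input to estimate recovery.

5. Run Tris-tricine gels with synthetic Aβ standards, transfer to 0.2 µm nitrocellulose and boil the membrane in PBS for five minutes before probing with 6E10.

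6. Identify each peak with additional antibodies. 6E10 also detects soluble APPα, which will probably dominate some early fractions, so use an APP N-terminal antibody such as 22C11 and Aβ40 or Aβ42 end-specific antibodies. Littermate fractions and secondary-only blots reveal nonspecific bands and IgG. Neither control would reveal 6E10 binding to human tau, a possible but unconfirmed source of a band near 55 kDa. If you see one, blot the same fractions for total human tau and, if available, run extract from a matched tau-only rat. Leave the band out of Aβ totals until you've identified it.

7. Alternate genotypes, with blank runs between, and clean afterwards with 0.5 M NaOH according to the manual.

Expect large assemblies near the void and monomer late. Report sizes as apparent, because shape and binding partners affect elution, and SDS can both break and create oligomers. An early fraction yielding monomer on the gel suggests a larger, SDS-sensitive complex. Reinjecting it tests its stability.

If you mainly want to separate monomers from dimers and trimers, borrow a Superdex 75. If the signal is too weak, pool animals within genotype or rely on ELISA after denaturing the fractions.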